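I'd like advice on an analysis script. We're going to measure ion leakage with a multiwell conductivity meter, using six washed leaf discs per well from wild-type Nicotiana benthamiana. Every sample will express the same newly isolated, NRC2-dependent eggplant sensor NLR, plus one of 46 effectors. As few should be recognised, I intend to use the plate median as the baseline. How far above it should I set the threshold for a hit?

Before choosing a number, consider what all your wells share: a receptor from one species feeding into the machinery of another. Such a combination can be active with nothing to detect, and normalising to the other samples hides anything common to them all.

Should the eggplant sensor stimulate the leaf's NRC helpers by itself, your median would represent dying tissue. A real hit would have few additional ions to release, especially after washing, and the script could report that nothing is recognised.

Some transferred sensors do activate N. benthamiana's NRCs without an effector, even when expressed more weakly. The evidence is narrow, and whether yours does needs checking. Compare sensor alone with empty vector in wild-type and nrc2/3/4 discs, and look at the leaves as well. Damage restricted to wild type calls for replacing the helpers. Working in the knockout, look for an eggplant NRC, beginning with NRC2, that leaves conductivity at background with and without the sensor, but raises it with a known compatible pair. Deliver that helper with the sensor and effector in every test sample. Then set your threshold from the scatter among sensor-plus-helper wells, included on each plate.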